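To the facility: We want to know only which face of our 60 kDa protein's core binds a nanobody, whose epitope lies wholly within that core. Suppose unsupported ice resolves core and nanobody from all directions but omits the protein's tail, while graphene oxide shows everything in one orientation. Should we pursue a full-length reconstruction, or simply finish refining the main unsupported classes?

Reply: Keeping only the main classes means describing a mixture by its most numerous members, which can make less common forms invisible. With small proteins, a truncated map can conceal intact particles whose views complement those on graphene oxide. When the absent region is needed, one removes the dominant partial classes and repeats 2D classification with more classes before testing tilts.

You may well have such particles, but overlooking them matters only if they hold information that your question requires. Your epitope is entirely in the core, and the majority already shows that core with its nanobody from every direction. Recovering the tail would not change which face is bound.

Take the second route. Refine the main unsupported classes as usual, fit the core and nanobody, and report the binding face.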